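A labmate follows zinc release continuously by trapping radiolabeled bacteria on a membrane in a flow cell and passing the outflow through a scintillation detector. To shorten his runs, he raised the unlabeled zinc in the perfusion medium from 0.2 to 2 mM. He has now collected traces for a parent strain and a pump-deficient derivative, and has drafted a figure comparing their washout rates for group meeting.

The usual approach is to perfuse plenty of cold metal, but cells absorb that metal too, and the detector cannot see it. Near a strain's half-inhibitory concentration, accumulated zinc may impair cells and dilute their label, slowing washout even under flow.

He should measure that concentration for both strains, then perfuse several doses, starting around a tenth of it and well above the tracer concentration. Cells from parallel membranes should undergo ICP-MS before and after perfusion. Slower washout with soaring total zinc calls for a lower dose and does not prove that total export fell.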